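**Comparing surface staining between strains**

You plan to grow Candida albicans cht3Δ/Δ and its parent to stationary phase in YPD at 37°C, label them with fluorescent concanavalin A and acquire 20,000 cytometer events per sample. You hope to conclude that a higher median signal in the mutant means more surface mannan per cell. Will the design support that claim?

A cytometer records one event per particle, however many cells that particle holds. This mutant clusters in YPD broth, and at 37°C the clusters persist into stationary phase. Brighter events could simply contain more cells, so the design cannot support the claim.

**Check:** Count cell bodies in a few hundred particles of each strain under the microscope.

**First remedy to try:** If the mutant clusters, grow both strains on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar, w/v), where it shows no evident separation defect at 30°C. Incubate at that temperature for 24 hours, restreak for 14 hours, then collect, wash and resuspend in PBS. Add no broth subculture.

**Verify:** Score these blind beside both strains grown in YPD at 30°C and washed identically. If the broth-grown mutant fails to cluster, check its identity and your scoring.

**Decide:** If clusters remain, multiply counts by each strain's mean cells per particle, and do not compare event brightness as a per-cell signal. If the strains match, stain them and report the result for plate-grown cells.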